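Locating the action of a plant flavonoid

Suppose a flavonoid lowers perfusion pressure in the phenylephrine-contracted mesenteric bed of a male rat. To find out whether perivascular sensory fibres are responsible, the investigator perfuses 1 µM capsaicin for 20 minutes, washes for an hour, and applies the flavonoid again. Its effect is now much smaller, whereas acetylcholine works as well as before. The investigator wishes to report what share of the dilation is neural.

These observations cannot yet give that share. Capsaicin discharges calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and suppresses nitric oxide (NO) synthesis. Within an hour, little stimulated NO remains. Acetylcholine conceals the loss because prostanoids take over and endothelium-derived hyperpolarization continues. A purely endothelial flavonoid could thus appear neural. Extra washing is unreliable, as NO synthase expression declines by three hours.

The essential control is to examine NO alone, both before capsaicin and at the flavonoid's dosing time, alongside time-matched vehicle beds. Perfuse 10 µM indomethacin for 15 minutes and keep it present. Disable hyperpolarization by contracting with 70 mM KCl, substituted for equimolar sodium, then apply 100 nM acetylcholine for one minute. Without indomethacin, the deficit stays hidden. Use companion beds, since potassium also excites nerves.

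Next, apply the NO donor SNAP at 300 nM for two minutes. Normal donor relaxation with weakened acetylcholine relaxation places the defect in the endothelium. Report it as a treatment effect and retain those beds.

Then test the flavonoid under phenylephrine tone with and without 100 µM nitro-L-arginine, given for at least 45 minutes. Include indomethacin, because NO synthase blockade beyond an hour also recruits prostanoids. With both inhibitors present and tone matched, calculate:

Difference = % relaxation after vehicle − % relaxation after capsaicin.

A surviving difference supports neural involvement. If it vanishes, NO loss could explain the original finding, although nerves and NO might act in series.

Finally, corroborate without capsaicin, using the antagonist CGRP(8–37) at 300 nM, or beds taken seven days after applying 10% phenol to the superior mesenteric artery, with sham controls. Phenol also injures sympathetic fibres. Denervated beds should dilate to CGRP but not capsaicin.

Until then, call the dilation "capsaicin-sensitive" and acknowledge both explanations. The evidence comes from one laboratory's male rat mesenteries, so check the isolated NO response in your own preparation.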